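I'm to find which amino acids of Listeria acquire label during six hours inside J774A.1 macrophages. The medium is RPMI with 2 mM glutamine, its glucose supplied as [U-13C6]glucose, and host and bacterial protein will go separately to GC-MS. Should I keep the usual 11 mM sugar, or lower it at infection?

My label has to travel through a well-fed cell to reach the organism I care about. A host with plenty of its favourite fuel may admit little of a second one, leaving the bacteria unlabelled whatever they can metabolise. That is probably why labelled glycerol can fail in these macrophages with just 2.5 mM glucose present, and why it's given during a short glucose-free spell.

But that requires two substrates, one carrying the label and another keeping it out. Here the label is on the glucose itself. There's no rival to remove, and lowering the sugar would only reduce both my tracer and the cells' food. I'll keep 11 mM, change to labelled medium at infection, and harvest at six hours.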